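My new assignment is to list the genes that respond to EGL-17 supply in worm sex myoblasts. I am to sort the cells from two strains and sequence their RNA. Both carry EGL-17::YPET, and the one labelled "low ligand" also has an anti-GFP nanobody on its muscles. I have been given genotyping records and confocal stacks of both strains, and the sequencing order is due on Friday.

The whole gene list depends on that label being true. A nanobody that traps other tagged ligands can fail with EGL-17, leaving me comparing two normally supplied populations. I will inspect the stacks for ligand on muscle. If it is absent, I will postpone sequencing and express the receptor isoform EGL-15(5A) in body wall muscle. I must then see capture there and reduced ligand in correctly positioned, stage-matched myoblasts. Even that sink misplaces only around half the cells, so my eventual list will describe partial depletion.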